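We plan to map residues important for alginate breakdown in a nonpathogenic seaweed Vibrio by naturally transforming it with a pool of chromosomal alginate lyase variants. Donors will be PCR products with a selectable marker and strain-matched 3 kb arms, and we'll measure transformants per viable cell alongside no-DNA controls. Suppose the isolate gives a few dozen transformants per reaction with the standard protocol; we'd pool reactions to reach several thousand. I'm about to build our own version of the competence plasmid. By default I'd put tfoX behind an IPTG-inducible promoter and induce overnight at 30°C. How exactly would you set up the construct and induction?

At a few dozen transformants per reaction, several thousand requires roughly a hundred reactions, repeated for every independent library. Pooling is feasible, but with the plasmid still unbuilt, it is worth designing against the likely losses.

The donor must first survive outside the cell, where many vibrios release the nuclease Dns. It must then be captured by the pilus and imported through ComEA and ComEC. TfoX induces the pilus, but in well-characterized vibrios, strong comEA and comEC expression also needs QstR, which depends on quorum sensing and helps suppress Dns. If that branch is weak in this isolate, more IPTG on tfoX alone will leave DNA degraded or stranded outside the cytoplasm. Supplying QstR addresses both losses for one small extra gene.

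Once inside, the donor is single-stranded and largely escapes restriction, while strain-matched 3 kb arms provide ample homology. Mismatch repair or a crossover between marker and mutation can still yield resistant cells with a wild-type lyase, and outgrowth produces siblings. These reduce useful diversity, which strengthens the case for higher efficiency, although the usual comparison with the sequenced starting library handles uneven representation. The no-DNA controls cover spontaneous resistance.

The construct should therefore carry the isolate's own tfoX and qstR as one operon, each with its own ribosome-binding site, behind Ptac and followed by a terminator. A mobilizable, low-copy backbone with lacIq and a marker different from the donor's is suitable. As starting conditions, grow overnight at 30°C, provided the isolate grows well there, in marine-strength medium with plasmid selection and 100 µM IPTG. Dilute about fiftyfold into 350 µL of artificial seawater with IPTG, add a few hundred nanograms of donor, leave static for five hours, and recover for one to two hours without alginate before selection.

That QstR is limiting here is an informed guess, and its overexpression could impair growth, so compare the construct once with the standard protocol before scaling up. Build the tfoX–qstR version, since omitting qstR risks a needlessly thin library, and pool to cover any remaining shortfall.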